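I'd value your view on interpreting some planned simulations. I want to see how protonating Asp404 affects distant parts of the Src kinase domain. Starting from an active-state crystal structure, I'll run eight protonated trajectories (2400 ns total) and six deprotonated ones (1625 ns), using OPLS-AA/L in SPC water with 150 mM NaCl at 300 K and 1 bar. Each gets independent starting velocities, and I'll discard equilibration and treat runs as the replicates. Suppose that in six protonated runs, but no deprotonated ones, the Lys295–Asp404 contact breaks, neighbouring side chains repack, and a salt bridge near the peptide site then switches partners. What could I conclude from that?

I first wonder whether the protonated system simply had more opportunity to change. Its runs average 300 ns against about 270 ns, which is far too small a difference to explain six of eight against none of six, unless the events all come very late. Comparing a common time window would settle that.

Next I ask what else changes with the proton. The net charge shifts by one, but a single counterion is a small perturbation in 150 mM salt. Force-field error is less sure to cancel, because only the deprotonated state has the charged Lys295–Asp404 pair, and fixed-charge models can overstabilise such contacts. That could exaggerate the contrast or alter its timing. Still, neutralising the aspartate should weaken this contact substantially in any reasonable model, so I doubt the direction is an artefact.

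I would conclude that, in this model and from this active structure, protonating Asp404 promotes loss of the Lys295 contact and a reproducible rearrangement reaching the peptide site. The contrast is unlikely to be chance (Fisher's exact p is about 0.01), and the repeated order supports allosteric coupling through the repacking side chains. It doesn't establish equilibrium populations, how often Asp404 is actually protonated, or an effect on catalysis.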